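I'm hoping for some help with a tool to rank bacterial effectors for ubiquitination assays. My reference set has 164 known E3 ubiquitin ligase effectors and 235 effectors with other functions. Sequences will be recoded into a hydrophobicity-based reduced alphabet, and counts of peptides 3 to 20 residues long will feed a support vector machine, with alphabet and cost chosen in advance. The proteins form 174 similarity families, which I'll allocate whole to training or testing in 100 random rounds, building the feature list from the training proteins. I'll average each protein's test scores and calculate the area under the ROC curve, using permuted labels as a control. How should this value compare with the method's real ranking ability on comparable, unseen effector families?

Cross-validation was devised for independent examples drawn from the population in which a model will be used. Proteins violate that independence because relatives share sequence, but allocating whole families restores it approximately. Building features from training proteins alone, and fixing the alphabet and cost beforehand, closes the other main routes by which test information could enter the model. The procedure therefore mimics the intended task of scoring unfamiliar families.

One concern is a lucky draw of splits. A single split could mislead appreciably, but over 100 rounds each family will be tested many times, roughly 20 to 50 for usual test fractions. Averaging reduces the random split noise in its score about four- to sevenfold. A new random seed would probably move the final area by only around 0.01, too little to alter the interpretation.

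Repetition cannot remove the uncertainty from having only these 174 families. Relatives count as less than independent observations, and large families carry more weight in a protein-level curve. This would matter greatly if one family supplied most of the ligases, but nothing stated establishes that, and a family-weighted calculation would reveal it. Otherwise, a rough standard error is 0.03 to 0.05.

Two small biases also pull in opposite directions. Each model learns from only part of the reference set, which understates a final model trained on everything, while averaging scores gives a slight ensemble advantage over a single model. Neither is likely to be large compared with the sampling uncertainty.

The measured area should therefore be a fair, approximately unbiased estimate of ranking ability on comparable unseen families, probably within several hundredths, with permuted labels giving about 0.5. It should be reported with an interval obtained by resampling whole families. The proportion of top candidates that succeed in assays will additionally depend on how common ligases are among those screened.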